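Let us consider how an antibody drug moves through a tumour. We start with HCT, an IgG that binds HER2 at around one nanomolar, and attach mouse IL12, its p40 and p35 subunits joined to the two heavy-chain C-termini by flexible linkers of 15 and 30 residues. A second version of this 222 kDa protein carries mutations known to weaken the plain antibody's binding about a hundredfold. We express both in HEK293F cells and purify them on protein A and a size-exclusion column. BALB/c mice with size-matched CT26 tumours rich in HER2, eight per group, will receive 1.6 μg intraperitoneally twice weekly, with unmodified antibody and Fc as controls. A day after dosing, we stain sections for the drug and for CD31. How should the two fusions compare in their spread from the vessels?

The stain will report drug that remains in the section through processing, mostly bound or internalised protein, so I ask what determines where it is retained. A dose of 1.6 μg is only about 7 pmol, giving roughly a few nanomolar in plasma at most. That is far too little to saturate a HER2-rich tumour, so a tight binder should be captured by the first cells it meets.

Could the attached IL12 weaken binding enough to erase the contrast? It sits on flexible linkers at the opposite end from the binding sites, and both fusions carry it. It would need to cost something like tens of fold in affinity, which is unlikely. Bivalent binding may narrow the functional gap, but the weaker version should still release and move on more readily.

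I also wonder whether a diffuse signal could simply be background. Anti-IL12 could detect endogenous cytokine, and anti-IgG could cross-react with mouse immunoglobulin. A human-specific Fc stain, assuming a human backbone, avoids most of this, while the Fc control shows what untargeted protein leaves behind. If the weak fusion were not retained at all, it would resemble that control instead of outlining tumour cells.

I expect the nanomolar fusion to form bright cuffs within roughly a few cell layers of CD31-positive vessels, and the weakened fusion to spread farther and more evenly, with lower peak intensity. I would compare background-subtracted intensity against distance from the nearest vessel, keeping total uptake separate, since deeper spread need not mean more drug.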